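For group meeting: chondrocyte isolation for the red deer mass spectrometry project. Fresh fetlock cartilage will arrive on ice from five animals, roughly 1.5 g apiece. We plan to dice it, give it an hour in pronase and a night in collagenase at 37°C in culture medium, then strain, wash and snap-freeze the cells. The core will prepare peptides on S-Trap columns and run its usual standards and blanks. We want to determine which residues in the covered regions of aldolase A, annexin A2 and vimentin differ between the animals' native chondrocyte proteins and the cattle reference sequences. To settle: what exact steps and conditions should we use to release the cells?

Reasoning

Will a digestion routinely used for cattle cartilage suit red deer? I expect so, since the matrix is much the same. Is 1.5 g enough? It should yield millions of cells, and all three targets should be abundant.

Could the enzymes damage those targets? Intact membranes shield the proteins inside. Some surface annexin A2 may be lost, but the internal pool remains. A night in culture may shift expression, but it won't change the encoded sequence.

What else touches the cells? Digestion medium often contains fetal bovine serum. That is usually harmless, but here cattle sequence is the very thing being compared. Could serum supply these proteins? It can carry traces released from bovine cells. A carried-over peptide could then make a deer residue look shared or heterozygous. The core's blanks would not reveal this, because they never meet the medium. How large is the risk? I think it is small, since washed deer cells should dominate the signal. Still, the medium has yet to be chosen, and chondrocytes generally tolerate one night without serum. I would simply leave it out.

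So what would I run? Rinse the cartilage in PBS and dice it into 1 to 2 mm pieces, keeping animals separate. Use DMEM/F12 with penicillin and streptomycin, without serum or bovine albumin. Digest each sample in 15 mL containing 2 mg/mL pronase for one hour at 37°C. Rinse twice with PBS. Add 15 mL of fresh medium containing 1 mg/mL type II collagenase, roughly 200 to 300 units/mL. Rock gently for 14 to 16 hours at 37°C in 5% carbon dioxide. Pass through a 70 µm strainer and spin at 400 g for eight minutes. Wash three times in cold PBS, drain and snap-freeze.

I am fairly sure this ordinary digestion, run without serum, will give cells suitable for the residue comparison.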